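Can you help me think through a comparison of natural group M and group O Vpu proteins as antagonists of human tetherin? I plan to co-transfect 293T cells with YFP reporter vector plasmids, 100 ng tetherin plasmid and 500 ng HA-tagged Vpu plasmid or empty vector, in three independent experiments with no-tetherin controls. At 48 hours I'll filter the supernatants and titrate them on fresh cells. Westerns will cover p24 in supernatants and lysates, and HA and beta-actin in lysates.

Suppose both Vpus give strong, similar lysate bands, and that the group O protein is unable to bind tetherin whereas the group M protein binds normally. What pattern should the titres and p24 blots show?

Let's start with what tetherin does: it holds budded particles on the producer cell. 293T cells have little of their own, so, assuming the vector supplies no Vpu, our transfected tetherin sets the restriction. Vpu must engage it to relieve that restriction efficiently.

Could the group O protein look inactive just because equal DNA gives less protein? We would need a substantial shortfall, but the shared HA tag gives strong, similar bands, with actin checking loading. A small difference hidden by blotting would hardly turn full rescue into none, and more of a protein that cannot bind would not restore binding.

Could either Vpu change particle production independently of tetherin? To imitate rescue, it would have to shift output severalfold. That is unlikely, and we would see it in the no-tetherin controls and lysate Gag.

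So without tetherin, we expect similarly high titres and supernatant p24 for empty vector and both Vpus. With tetherin and empty vector, titres should fall sharply, as a rough estimate tenfold or more, and supernatant p24 should become faint. Group M Vpu should restore both substantially, though perhaps not completely. Group O Vpu should leave both near the empty-vector level. Lysate Gag should stay broadly similar, possibly with extra mature p24 where particles are retained, while actin stays even. That pattern would show that this group O Vpu is expressed but fails to counter tetherin's block on release.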